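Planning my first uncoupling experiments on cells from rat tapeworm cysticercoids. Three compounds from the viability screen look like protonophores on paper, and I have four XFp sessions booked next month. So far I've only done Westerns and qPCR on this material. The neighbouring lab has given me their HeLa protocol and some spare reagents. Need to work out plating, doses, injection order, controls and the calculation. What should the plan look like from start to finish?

Use the first session to establish that the cells respire measurably and respond to the controls. Tapeworm mitochondria can use fumarate reduction and consume oxygen by inhibitor-resistant routes, so HeLa's rotenone/antimycin subtraction could leave you dividing by almost zero. Intact Echinococcus multilocularis germinal cells can respond to FCCP yet show no drop with these inhibitors, though that may not hold for your species.

Hydrate the cartridge overnight. Remove beetle debris, dissociate gently, check viability and spin cells onto poly-D-lysine or Cell-Tak at 200 g for one minute. Use 180 µL of bicarbonate-free medium at pH 7.4 with 5 to 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Omit serum and BSA, which bind protonophores. Match your viability screen's temperature, checking beforehand that the instrument can hold it.

You have six sample wells and two blanks per run. In session one, try 50,000, 150,000 and 400,000 cells in duplicate, aiming for at least 20 pmol/min. Take four baseline readings, step FCCP through 0.5, 1.5 and 4 µM, then add rotenone/antimycin at 1 µM each, with three readings per injection. Load ports with 20, 22, 25 and 27 µL at ten times each intended increment. If the inhibitors do nothing, ask your neighbours to test the same stocks on HeLa. If they work there, omit that injection from later runs. A flat trace doesn't mean the respiration is non-mitochondrial or rule out uncoupling.

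For sessions two to four, use a fresh preparation each time, with one well per compound, one for FCCP and two for matched DMSO, kept below 0.5%. Inject three cumulative doses, around 0.1, 1 and 10 times the viability IC50, then the inhibitors if they worked. If material allows, check on a plate reader that TMRE signal falls at the same doses, including compound-only wells for fluorescence interference.

Calculate each response as OCR minus that well's baseline, subtract the DMSO change, and express it as a percentage of uncorrected baseline. Only subtract the inhibitor readings if they form a stable floor well below baseline. Three doses give a ranking rather than a reliable EC50.

Increased OCR with depolarisation supports uncoupling, and stimulation after oligomycin strengthens the case, provided oligomycin works in these cells. If even FCCP does nothing, make TMRE your main readout and use the remaining sessions to optimise the preparation.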